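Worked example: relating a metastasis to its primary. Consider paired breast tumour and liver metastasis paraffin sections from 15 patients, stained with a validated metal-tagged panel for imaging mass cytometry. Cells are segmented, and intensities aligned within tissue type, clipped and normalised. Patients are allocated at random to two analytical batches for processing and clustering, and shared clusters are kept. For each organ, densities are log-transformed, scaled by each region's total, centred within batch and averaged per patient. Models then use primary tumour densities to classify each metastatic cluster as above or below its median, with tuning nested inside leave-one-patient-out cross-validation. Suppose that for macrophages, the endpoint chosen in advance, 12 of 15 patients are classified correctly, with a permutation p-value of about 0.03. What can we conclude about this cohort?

If I imagine this result proving wrong despite nested validation and a permutation test, I need something that links each patient's two samples without being tumour biology. Batch is my first suspect. If one batch assigned more cells to the macrophage cluster in both organs, the model could recognise batch in the primary and use it to predict the metastasis. Held-out patients would carry the same artefact, and freely shuffling labels would make it look significant.

How likely is that here? To produce 12 correct calls, batch would need to track the high–low split closely. Yet random allocation guards against systematic patient differences, only shared clusters are kept, and densities are centred within batch for each organ. That centring removes the very offset the model would exploit. Differences in spread or cluster boundaries could survive, but they would hardly put most of one batch above the median and most of the other below it. I don't find batch a persuasive explanation.

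I also notice that clustering, centring and the median are established before cross-validation, so each held-out patient contributes slightly to the preprocessing. Those steps don't select features for their association with the outcome, however, and the tuning, which does use the outcome, is nested. This could nudge the accuracy and matters for applying the model to new patients, but it is unlikely to manufacture the relationship. Macrophages were also chosen in advance, so the p-value needs no discount for the other clusters.

I conclude that, in this cohort, primary tumour composition carries information about whether the liver metastasis has relatively high or low macrophage abundance on this normalised scale. The evidence is modest but legitimate, with 80% accuracy and a rough uncertainty range from the mid-50s to the mid-90s. It supports an association within these 15 patients, without establishing causation or performance elsewhere.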